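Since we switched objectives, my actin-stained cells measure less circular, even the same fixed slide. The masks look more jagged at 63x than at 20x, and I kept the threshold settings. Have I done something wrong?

You've probably done nothing wrong. Circularity is 4π times area divided by perimeter squared, so it is very sensitive to edge detail. At 63x, smaller pixels and better resolution pick up fine protrusions and noise that 20x smoothed over, lengthening the perimeter while barely changing the area.

Your threshold won't necessarily transfer either, because brightness and background change with the objective. To separate the two effects:

1. Image the same ten or so cells with both objectives, and check the pixel calibration.
2. Overlay the outlines and compare areas in square microns. Similar areas with longer perimeters point to edge detail. Smaller areas, holes or outlines cutting into dim lamellae point to the threshold, so reset it for 63x.
3. Downsample the 63x images to the 20x pixel size, apply a Gaussian blur of about one pixel to both sets, and segment again. If circularity largely agrees, you have your explanation.

If thin edges still drop out, check the focus, since 63x has a shallower depth of field. A short z-stack and maximum projection usually helps.

For the real comparison, use one objective and one pipeline throughout, and don't pool existing values across objectives. For overall shape, 20x is usually enough and gives you more cells. If you must combine datasets, aspect ratio and solidity are less sensitive to jagged edges.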